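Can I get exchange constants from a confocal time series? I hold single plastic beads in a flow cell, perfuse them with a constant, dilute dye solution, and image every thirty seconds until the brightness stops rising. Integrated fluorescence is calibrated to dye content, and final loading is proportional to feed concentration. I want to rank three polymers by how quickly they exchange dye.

Best answer: Yes, provided you separate the opening surge from the later relaxation. Even under constant flow, dye enters especially quickly while a diffusion layer is forming within the bead. A standard exponential rise from zero can follow the trace respectably yet overstate k severalfold, by a different factor for each polymer. That can scramble your ranking.

Exclude the zero-time, zero-dye frame and fit the content as q = qe − (qe − q0)exp(−kt), letting the intercept q0 and final content qe float.

Your frequent imaging may resolve the surge itself, so use those estimates to initialize this model:

dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

Solve it numerically from an empty bead, constraining every parameter to be positive. Seed r0 with the initial slope and restart with several relaxation times τ.

Rank by this k if the restarts agree and the early residuals lose their trend. Where the models are indistinguishable, give the span of their constants. A closer fit alone does not establish diffusion as the mechanism.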